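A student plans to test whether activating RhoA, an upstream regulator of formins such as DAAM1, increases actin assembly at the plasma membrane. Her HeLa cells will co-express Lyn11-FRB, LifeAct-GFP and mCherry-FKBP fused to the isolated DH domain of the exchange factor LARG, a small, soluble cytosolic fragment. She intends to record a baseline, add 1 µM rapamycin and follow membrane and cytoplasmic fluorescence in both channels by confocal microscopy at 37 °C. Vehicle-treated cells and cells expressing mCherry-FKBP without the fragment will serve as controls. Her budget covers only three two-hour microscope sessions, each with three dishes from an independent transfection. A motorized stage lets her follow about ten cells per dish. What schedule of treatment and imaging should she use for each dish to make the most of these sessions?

Rapamycin holds FKBP and FRB together so tightly that recruitment is effectively irreversible within a session. Each dish therefore offers one activation, and anything else we want to learn from those cells must come first. Giving each condition its own dish would work, but would leave only one activated dish per transfection. Vehicle does not use up the response, so it can precede rapamycin in the same cells.

That pairing is valuable because the constructs can affect actin before any drug arrives. The cytosolic DH domain may activate some RhoA, and abundant LifeAct can alter filament turnover. Cells will probably start from different states, making each its own best comparison. Could the vehicle spoil the later response? At around 0.1% DMSO per addition, that is unlikely.

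Rapamycin also inhibits mTOR, which influences the cytoskeleton, and the fixed order means that it always meets cells that have had more illumination. However, cells expressing mCherry-FKBP alone experience both effects if they follow the same schedule, so that control deserves its own dish. Slow delivery to the membrane is little concern, since a small, soluble fusion should arrive within about a minute, with actin responding over the next several minutes. Visiting ten positions every 20 to 30 seconds should resolve the actin response, even if it catches recruitment in only a few frames.

Finally, RhoA drives contraction as well as assembly. A retracting edge can look brighter simply because existing actin is crowded together, so she should measure the membrane to cytoplasm ratio along edges that stay reasonably still.

With fair confidence, then, she should run two DH dishes and one dish lacking the fragment per session, allowing 40 minutes each. That gives ten minutes to settle the dish and choose cells, five of baseline, ten after vehicle and ten after rapamycin, with five spare for additions and changeover. Imaging both channels every 30 seconds throughout should yield about 60 activated cells and 30 controls, with the three transfections as her independent replicates.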